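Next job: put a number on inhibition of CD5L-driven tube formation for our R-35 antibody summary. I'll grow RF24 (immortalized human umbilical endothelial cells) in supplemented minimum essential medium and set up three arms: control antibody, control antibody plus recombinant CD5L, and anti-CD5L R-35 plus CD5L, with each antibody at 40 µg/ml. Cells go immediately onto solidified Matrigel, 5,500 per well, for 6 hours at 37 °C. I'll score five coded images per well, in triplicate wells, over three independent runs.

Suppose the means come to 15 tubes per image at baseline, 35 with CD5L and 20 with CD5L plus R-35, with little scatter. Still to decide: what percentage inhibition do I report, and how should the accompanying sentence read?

The CD5L-driven response is the rise above baseline: 35 − 15 = 20 tubes. R-35 removes 35 − 20 = 15 of those, so inhibition is 15/20, or 75%. Dividing by 35 gives 43%, but that includes tubes formed without added CD5L.

Could immortalization distort this? Primary cells might respond by a different amount, but all three arms share the same line, and my claim concerns neutralization in this assay. Naming RF24 covers it.

For the summary: “R-35 (40 µg/ml) inhibited CD5L-induced tube formation in RF24 endothelial cells by 75% relative to control antibody, reducing mean tubes per image from 35 to 20 against a baseline of 15 (three independent experiments).”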